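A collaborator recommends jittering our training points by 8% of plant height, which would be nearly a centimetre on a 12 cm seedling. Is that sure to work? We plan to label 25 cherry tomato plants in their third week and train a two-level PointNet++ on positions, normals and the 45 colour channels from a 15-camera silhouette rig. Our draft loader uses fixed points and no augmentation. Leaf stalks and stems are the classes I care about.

You have good reason to expect it to work, although the exact gain and best level are not guaranteed. In your kind of setup, jitter of 4-11% of height lifts stem and leaf stalk F1 by around 0.15 compared with unaugmented training. Retreating to a believable millimetre achieves almost nothing. The seedlings will look like smears at the useful levels, and you should train on them anyway.

Reserve separate validation and test plants. Centre every cloud, rescale its height to the interval 0 to 1, and perturb each training point's coordinates with independent Gaussian noise. Begin at σ = 0.08. Then fill in a search covering zero, 0.005, 0.01 through 0.09 at intervals of 0.01, and 0.11, with five runs apiece.

Rank the settings by average stem F1 on the validation plants. You should see scores level off at a higher value from roughly 0.04, so hitting exactly 8% matters less than reaching that range. Take the top-ranked level and report its performance on your reserved test plants.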